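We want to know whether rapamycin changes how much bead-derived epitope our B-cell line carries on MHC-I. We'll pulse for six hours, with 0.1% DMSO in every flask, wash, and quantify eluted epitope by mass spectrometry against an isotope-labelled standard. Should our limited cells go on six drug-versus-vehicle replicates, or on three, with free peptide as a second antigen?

Solvent effects are the usual worry, but your DMSO is matched throughout.

A drug with so many actions also raises the question of whether it can reach your detector. To distort a reading that way, it needs a susceptible step between the quantity of interest and the signal. T-cell assays have one: rapamycin-treated B cells can elicit less IFN-γ after washing, even with peptide that needs no processing, so a peptide arm is essential there.

You are measuring the epitope itself against a chemical standard. No cell has to stimulate another or secrete anything, and a change in epitope, whatever its route, is what you asked about. Run the six replicates, and compare epitope per cell between drug and vehicle.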